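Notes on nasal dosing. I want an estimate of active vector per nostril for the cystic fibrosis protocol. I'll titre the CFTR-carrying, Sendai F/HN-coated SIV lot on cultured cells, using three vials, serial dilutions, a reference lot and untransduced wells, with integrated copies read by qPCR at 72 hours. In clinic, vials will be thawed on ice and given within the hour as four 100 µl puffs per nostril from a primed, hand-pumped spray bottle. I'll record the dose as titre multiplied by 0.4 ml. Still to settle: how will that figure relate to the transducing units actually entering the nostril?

I'll follow the particles from the vial. The titration aliquots and the clinical vials both go through a thaw, so that loss is already counted if I thaw them alike. In the assay, some particles never reach a cell, and others enter without integrating. My titre therefore counts transducing units as defined by that cell line. Leftover plasmid or unintegrated DNA could inflate it, but an integration-specific readout largely deals with that.

Next comes the wait on ice. Enveloped vectors decay over hours at body temperature and much more slowly in the cold, so I expect little loss within an hour.

Then the vector meets the bottle, dip tube and nozzle, which the titration sample never sees. Could it stick to the plastic or be torn apart? Adsorption matters most in dilute, protein-poor preparations, whereas this should be a concentrated, formulated stock passing over a small surface. A hand pump applies one brief pulse of shear, without the recirculation of a jet nebuliser. Its droplets are tens of micrometres across, against roughly 0.1 µm for a virion, so very few particles meet the air interface during the short flight. I would need something like a twofold loss to stand out from ordinary titration variability, and that seems unlikely here. Liquid spent on priming or left in the bottle raises the fill volume I need, but doesn't reduce the metered puffs.

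Finally, the spray lands. Some of the 400 µl will drip out, be swallowed or be cleared in mucus. That could greatly reduce epithelial transduction, but it happens after entry into the nostril.

So I expect titre multiplied by 0.4 ml to be a good estimate of the transducing units entering each nostril, within the precision of the titre. I'll record it as the administered dose, name the titration cell line, allow enough overfill to keep the pump primed, and note any visible runoff.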